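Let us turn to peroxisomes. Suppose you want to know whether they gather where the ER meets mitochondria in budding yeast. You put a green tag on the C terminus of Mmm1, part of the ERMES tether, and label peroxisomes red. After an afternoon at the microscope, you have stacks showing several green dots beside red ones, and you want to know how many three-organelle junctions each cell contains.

But which of those colours shows you a mitochondrion? Neither does. Mmm1 is anchored in the ER, and roughly one cell in four has tagged clusters with no mitochondrion or detectable partner subunit. A peroxisome beside one would give you a false junction, however normal the strain's growth and average count. So move the tag to Mdm12 or Mdm34, label the mitochondrial matrix in a third colour, and score only foci adjoining it in individual slices. If you keep Mmm1, every focus must pass that test, preferably with a second subunit present too.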